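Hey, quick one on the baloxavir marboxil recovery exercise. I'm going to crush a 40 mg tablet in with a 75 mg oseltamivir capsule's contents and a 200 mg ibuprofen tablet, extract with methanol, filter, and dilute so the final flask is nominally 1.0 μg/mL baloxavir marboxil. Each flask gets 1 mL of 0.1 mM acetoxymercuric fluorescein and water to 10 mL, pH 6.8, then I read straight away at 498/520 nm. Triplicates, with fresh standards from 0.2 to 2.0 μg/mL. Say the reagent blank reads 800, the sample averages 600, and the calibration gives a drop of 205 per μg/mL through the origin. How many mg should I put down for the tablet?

Your sample drops the signal by 800 − 600 = 200 units, and 200/205 gives 0.976 μg/mL. That is a 25% quench and sits comfortably within your standards, so the question is whether all of it belongs to baloxavir marboxil.

The other two drugs could in principle quench the reagent and be counted too. At your dilution, the flask holds about 1.9 μg/mL oseltamivir (6 μM) and 5 μg/mL ibuprofen (24 μM), against 1.75 μM baloxavir marboxil and 10 μM reagent. However, the mercury centres strongly favour soft donors such as sulfur, which baloxavir marboxil has in its thioether and neither of the others has. Ibuprofen offers only a carboxylate, much like the acetate already on the reagent, and oseltamivir's amine is mostly protonated at pH 6.8. Neither absorbs at 498 or 520 nm, and collisional quenching is negligible at micromolar concentrations. They would need to contribute about 10 units to shift your answer by 5%, which is unlikely with such weak binding.

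Incomplete extraction could conceivably offset some positive interference and give a deceptively good recovery. But that would take two errors of similar size, and with little reason to expect the interference, a well-mixed methanol extraction that is nearly complete is the simpler explanation. The overall dilution, equivalent to one tablet in 40 litres, also leaves very little soluble excipient in the flask.

Put down 39.0 mg of baloxavir marboxil for the tablet, from 40 mg × 0.976, which is 97.6% of the label claim. No correction for oseltamivir or ibuprofen is needed.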